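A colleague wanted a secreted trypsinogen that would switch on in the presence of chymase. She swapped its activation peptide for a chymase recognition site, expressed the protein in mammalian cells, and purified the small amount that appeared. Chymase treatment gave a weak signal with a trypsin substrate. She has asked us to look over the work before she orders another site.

The site should not be rejected yet, because her swap also removed trypsinogen's acidic propeptide. Losing that segment can reduce expression and leave trypsin with roughly a quarter of the activity after activation. Low yield together with low activity points toward the scaffold. Matching protein mass would not settle the matter, since equal masses can contain unequal amounts of activatable zymogen.

She should rebuild in this order: signal peptide, entire native propeptide, chymase site, mature trypsin, and C-terminal tag. The cut must expose the exact mature N-terminus, which also releases everything upstream.

Next, she should make both versions side by side and record yield separately from activity per milligram. A time course with and without chymase will set the incubation, and activated Vmax divided by untreated Vmax will give the signal window. Immunoblotting can confirm propeptide loss, while N-terminal sequencing locates the cut.

Support for this design comes from activation by prostate-specific antigen, so her comparison must establish the benefit for chymase. Enterokinase can still activate such constructs and must be absent from her samples.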